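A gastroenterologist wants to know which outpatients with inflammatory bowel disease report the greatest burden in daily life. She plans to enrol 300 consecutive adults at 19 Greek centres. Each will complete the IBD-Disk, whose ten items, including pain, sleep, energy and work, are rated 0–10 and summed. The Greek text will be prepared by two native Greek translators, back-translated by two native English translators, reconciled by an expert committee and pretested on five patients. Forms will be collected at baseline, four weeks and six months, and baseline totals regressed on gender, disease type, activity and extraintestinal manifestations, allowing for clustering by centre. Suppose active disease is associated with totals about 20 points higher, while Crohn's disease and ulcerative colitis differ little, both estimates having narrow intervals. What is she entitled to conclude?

The IBD-Disk sums ten self-ratings into a score from 0 to 100, with higher totals meaning greater burden. Each rating is coarse, but summing ten and comparing groups drawn from 300 patients averages out much of that noise. Translation could shift an item's meaning, although forward and back translation, committee review and pretesting make a large error unlikely. Everyone also answers the same wording, so a general shift cancels between groups. To create a 20-point gap, distortion would have to add the equivalent of two entire item scales selectively in active disease, which is implausible. Her question concerns reported burden, so it does not require exact agreement with longer disability instruments.

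She can conclude that, among these Greek outpatients, those with active disease report substantially greater daily burden, by about two points per item, after allowing for gender, disease type, extraintestinal manifestations and clustering by centre. The narrow interval also excludes a large adjusted difference between Crohn's disease and ulcerative colitis. These baseline associations make activity much more useful than diagnosis for identifying the most burdened patients.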